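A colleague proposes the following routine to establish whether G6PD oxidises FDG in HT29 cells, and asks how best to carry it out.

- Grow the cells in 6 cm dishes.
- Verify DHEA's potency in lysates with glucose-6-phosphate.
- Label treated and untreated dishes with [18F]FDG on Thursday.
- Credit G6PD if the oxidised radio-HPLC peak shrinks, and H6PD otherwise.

The oxidised peak is the net result of tracer entry, phosphorylation, oxidation and product removal in a living cell. The lysate reading comes from a different substrate, with transport and normal regulation gone. The two can move in opposite directions. DHEA blocks most glucose-6-phosphate oxidation in HT29 lysates, yet increases cellular FDG uptake and the oxidised share. G6PDi-1 increases both too.

The final rule could thus pick the wrong enzyme. In untreated HT29, depleting G6PD leaves only about a third of the share, while depleting H6PD hardly alters it.

Keep Thursday's comparison as a check of direction, since labs do not all see the same response. Give 100 µM DHEA or vehicle with the FDG, label for 1 h in 1 g/L glucose, and measure uptake per cell and the peak's share of radioactivity.

Then add dishes receiving G6PD, H6PD or non-targeting siRNA pools at 12.5 nM. Confirm the knockdowns by immunoblot, label at 72 h without DHEA, and name the enzyme from those dishes.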